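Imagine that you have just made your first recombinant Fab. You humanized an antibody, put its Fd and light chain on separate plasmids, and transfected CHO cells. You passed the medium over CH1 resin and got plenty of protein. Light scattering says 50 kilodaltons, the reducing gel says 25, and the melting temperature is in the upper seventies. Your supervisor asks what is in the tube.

Before you answer, ask which of those results required a light chain. None of them did.

We usually trust the chaperone BiP to hold back any heavy chain that lacks its partner. But some humanized heavy chains pair with themselves and are secreted very well, even while the cell makes light chain. Two disulfide-linked Fd chains bind your resin, weigh fifty, reduce to twenty-five and melt like Fab. Just don't expect them to bind antigen. So for now, your answer is Fab, Fd homodimer or a mixture.

Your first step matters most. Calculate the masses of Fd with light, Fd with Fd, and light with light. Take off two daltons for each disulfide and account for modifications. Then look for all three by intact LC-MS without reducing the sample, because reduction destroys the evidence of pairing.

Second, transfect the heavy chain by itself and purify it the same way. Lots of clean dimer tells you that the sequence is susceptible and gives you a reference. It does not tell you how much is in your original tube.

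For that, third, separate the reduced chains and measure the calibrated molar ratio of Fd to light. Call it R. If you have only Fab and Fd dimer, the dimer fraction is (R−1)/(R+1). A ratio of three means half your molecules are wrong, and that sample would still give a positive binding assay.

Fourth, if you find dimer, supply more light-chain plasmid. A fivefold excess is worth trying. Capturing on light-chain resin ought to help too, though that is an expectation you must verify. You can also mutate interface residues in heavy-chain CDR2 or CDR3.

Fifth, whatever you change, measure intact mass and binding again.

Many antibodies never do this, and we have no reliable figure for how many do. You cannot rule it out from CDR3 length or charge, so measure the pairing.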